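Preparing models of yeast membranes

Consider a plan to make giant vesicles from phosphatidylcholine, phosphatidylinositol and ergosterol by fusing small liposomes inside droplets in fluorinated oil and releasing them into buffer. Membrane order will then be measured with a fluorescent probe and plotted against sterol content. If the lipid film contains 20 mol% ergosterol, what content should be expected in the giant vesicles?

The recipe alone cannot tell you. Smaller DOPC/DOPG/rhodamine-PE vesicles that are droplet-fused, released and pelleted retain DOPC and dye about a third as well as DOPG. For giant, sterol-containing vesicles, a shift is a risk to check.

Compare product and starting mix by LC-MS/MS with suitable internal standards. Divide each lipid's final standardized signal by its initial one. If these retentions match, keep the recipe. Otherwise, divide each target fraction by its retention, rescale to 100%, and try a pilot. Recheck composition, size and yield, then plot order against measured sterol content.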